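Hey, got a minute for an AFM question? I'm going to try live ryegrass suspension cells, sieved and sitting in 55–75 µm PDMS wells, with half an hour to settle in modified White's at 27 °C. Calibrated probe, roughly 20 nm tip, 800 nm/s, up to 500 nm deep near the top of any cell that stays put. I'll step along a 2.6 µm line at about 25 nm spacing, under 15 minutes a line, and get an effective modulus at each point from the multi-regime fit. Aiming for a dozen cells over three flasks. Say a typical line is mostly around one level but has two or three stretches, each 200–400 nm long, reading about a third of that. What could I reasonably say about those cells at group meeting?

I start by remembering that ordinary indentation analysis was built for thick, uniform, unstressed elastic solids. Your wall is a thin, hydrated, fibrous shell under turgor, so some of that 500 nm is shell deflection. The multi-regime fit is meant to separate that from wall compression, though I'd still keep the word "effective". Could turgor or rocking in the well produce the dips? Pressure is uniform within a cell, and seating compliance should vary smoothly. Either would have to change drastically and recover several times per line, which seems unlikely in a settled cell.

Next I wonder about topography, because the fit assumes a simple contact. Near the apex, the cell's curvature contributes only a few degrees over 2.6 µm. Slipping between fibrils could spoil individual points, but a threefold drop sustained over 8–16 positions would need substantial relief, which should show in your contact heights.

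Then there's resolution. I roughly estimate a contact width of tens of nanometres, approaching 200 nm at full depth. Neighbouring points therefore overlap and the narrowest stretches will be blurred, but that averaging tends to reduce contrast.

So I'd be comfortable saying that these living cells have mechanically heterogeneous walls at the submicrometre scale, with soft stretches roughly 200–400 nm long at about a third of the surrounding effective modulus. I'd show the height traces alongside and describe those lengths as crossings, since a line doesn't give a patch's shape. I'd leave open whether composition, fibril arrangement or local thickness causes the softness.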